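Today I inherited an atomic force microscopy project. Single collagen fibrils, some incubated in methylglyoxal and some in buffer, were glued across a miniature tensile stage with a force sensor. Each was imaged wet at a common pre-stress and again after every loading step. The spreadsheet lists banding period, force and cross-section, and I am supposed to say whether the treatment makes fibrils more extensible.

My instinct is to calculate strain from each first image, but that reference was measured after treatment. Methylglyoxal can take 1–2 nm off the starting period, which rivals a native fibril's entire extension to yield. Whatever instrument reads the banding, starting shorter could pass for stretching to a longer period.

I'll compare starting periods first. If they differ appreciably, I'll plot stress against absolute period, compare periods at a consistently defined endpoint, and take the maximum smoothed slope as stiffness in MPa/nm. Percentage strain will go in a secondary column.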